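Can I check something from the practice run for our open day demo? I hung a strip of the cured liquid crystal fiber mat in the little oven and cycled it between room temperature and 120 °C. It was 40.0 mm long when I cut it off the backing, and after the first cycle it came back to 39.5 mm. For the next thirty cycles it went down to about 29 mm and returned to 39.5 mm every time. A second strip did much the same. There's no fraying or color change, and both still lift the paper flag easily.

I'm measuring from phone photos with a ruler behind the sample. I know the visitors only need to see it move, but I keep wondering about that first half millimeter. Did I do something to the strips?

No, you didn't harm them. A small, one-time shortening on first heating is normal for these mats. Spinning and collection leave a little stress in the fibers, and the first trip to 120 °C lets it relax and the mat settle. Your half millimeter is only about 1% of the length.

What matters is what happened afterward. Damage would show up as a drifting rest length or a fading stroke, and you have thirty returns to the same 39.5 mm, a steady contraction of about 27%, and a second strip that agrees.

Call 39.5 mm the starting length and use both strips as they are, with the same flag and oven setting. If you cut spares for the open day, cycle them once before measuring so they've already settled.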